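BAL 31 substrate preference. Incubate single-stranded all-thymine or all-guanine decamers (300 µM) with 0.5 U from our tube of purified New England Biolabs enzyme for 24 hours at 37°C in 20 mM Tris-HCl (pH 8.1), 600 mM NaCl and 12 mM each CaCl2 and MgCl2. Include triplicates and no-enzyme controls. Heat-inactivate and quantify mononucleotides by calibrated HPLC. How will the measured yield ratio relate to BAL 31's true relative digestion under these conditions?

Let's ask what could separate the HPLC ratio from what BAL 31 actually did. We have only one tube of enzyme, so a contaminating activity is conceivable. To change the answer, though, it would have to release or consume a substantial share of the mononucleotides, in 600 mM salt, which suits BAL 31 and inhibits many other nucleases. In a purified commercial preparation, that is unlikely. Batches may differ somewhat in activity, but both substrates receive the same one, and nothing here suggests that it is peculiar.

Then we have the substrates themselves. At this strand concentration and salt level, the guanine decamer will probably form quadruplexes, while the thymine decamer stays unstructured. That could slow guanine digestion greatly. It would matter if we claimed an intrinsic preference between unfolded bases, but we are asking about digestion under these conditions, and protection by folding is part of that.

Finally, we count the products. Both dTMP and dGMP should withstand this mildly alkaline incubation and ordinary heat inactivation well. Calibration handles their different detector responses, and the blanks reveal any enzyme-independent release.

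So we expect the measured ratio to reflect BAL 31's true relative conversion to mononucleotides, within experimental error, with thymine probably well ahead of guanine. We should report it as a 24-hour yield ratio in this buffer, since an endpoint does not give a ratio of initial rates.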